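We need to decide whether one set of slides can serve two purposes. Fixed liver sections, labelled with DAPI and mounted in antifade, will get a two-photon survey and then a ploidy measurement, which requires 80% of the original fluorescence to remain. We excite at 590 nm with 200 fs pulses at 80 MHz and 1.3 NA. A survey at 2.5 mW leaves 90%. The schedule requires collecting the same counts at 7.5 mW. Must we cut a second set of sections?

Most people would assume cubic bleaching, triple the dose, and predict that only 73% remains. That exponent is unreliable for DAPI.

Each frame yields photons proportional to P^s and bleaches at a rate proportional to P^b, where P is power. Equal counts require frames proportional to P^(−s), so dose follows P^(b−s). With b between 1 and 2 and s near 1.7, tripling multiplies dose by at most about 1.4, or 1.8 if saturation limits signal to fivefold. Exponential decay then leaves 0.9^1.8, about 83%.

One set should suffice. These exponents are provisional, so confirm on a spare field.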